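Flow cytometry is meant to tell us how much receptor a cell carries. But the immune receptor Siglec-1 grips sugars on its own cell, which can keep an antibody off it. Remove the sugars and staining rises, as though receptor had been added.

Western blots can deceive too. A protein assembly that survives the detergent can conceal an attached phosphate until its subunits are separated. Both methods count only what an antibody can reach.

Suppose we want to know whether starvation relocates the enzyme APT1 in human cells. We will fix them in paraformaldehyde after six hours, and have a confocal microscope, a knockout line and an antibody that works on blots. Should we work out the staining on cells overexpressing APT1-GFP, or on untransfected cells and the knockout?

Here an antibody proven on unfolded protein must find it folded and crosslinked, when its site may be covered. Fixed APT1 is probably obscured, like the sugar-bound receptor or the buried phosphate. Routine Triton permeabilization can reveal overexpressed protein while missing the native supply, so the first route could approve a stain blind to any relocation.

Take the second, and disregard the fusion's Golgi and plasma membrane pattern, which appears to come from its tag. Native APT1 can emerge as mainly mitochondrial when denaturation replaces permeabilization. After fixing and quenching, soak coverslips for 30 minutes in 5% SDS, 10 mM Tris and 1 mM EDTA, pH 9.0, then heat at 95°C for 5 minutes. Cool, wash, block and stain. Results differ among laboratories, so run Triton alongside, in fed and starved cells, and keep the treatment whose signal vanishes in the knockout.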